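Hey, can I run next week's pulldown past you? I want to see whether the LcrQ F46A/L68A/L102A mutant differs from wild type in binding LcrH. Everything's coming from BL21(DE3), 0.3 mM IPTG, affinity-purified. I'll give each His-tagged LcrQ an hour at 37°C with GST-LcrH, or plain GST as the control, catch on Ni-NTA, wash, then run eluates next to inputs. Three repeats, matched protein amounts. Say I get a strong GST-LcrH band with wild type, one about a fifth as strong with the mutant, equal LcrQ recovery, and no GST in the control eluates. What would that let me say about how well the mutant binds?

Matched inputs and equal LcrQ recovery rule out loading or capture differences, and the clean GST lanes show that the tag isn't responsible. Could GST-LcrH stick to the nickel resin through LcrH itself? Any such background would be about the same in both tubes, so it can't be much more than your mutant band. Subtracting it would only widen the gap, though I wouldn't lean on that faint band as proof of residual binding.

If all three repeats agree, you can say that the triple mutant binds LcrH substantially less well than wild type, pulling down about a fifth as much under these conditions.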